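A rescue experiment in flies is meant to locate where a gene acts, by restoring it in chosen cells. I've been reading that the control DNA used to target those cells can itself upset a behaviour, and nobody knows why. Swapping the construct's other parts or moving it elsewhere reproduces the misleading result, because every version keeps that DNA.

What strikes me is that varying a method only tests the parts that vary. Whatever stays constant can go on producing the same error.

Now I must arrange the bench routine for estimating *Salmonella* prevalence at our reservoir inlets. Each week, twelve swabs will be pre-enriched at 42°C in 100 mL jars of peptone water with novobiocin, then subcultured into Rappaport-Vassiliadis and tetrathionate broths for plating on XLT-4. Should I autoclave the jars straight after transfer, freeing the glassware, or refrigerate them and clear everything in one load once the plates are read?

If the jars go first, I'm left with two versions of one test. The recipes vary, like the fly constructs, but passage through selective liquid stays constant. Cells unable to bear it would vanish from both, and I'd underestimate prevalence. The geneticist's remedy is to drop the suspect fragment entirely. I shouldn't drop the broths, though, since I don't know that a bypass would find everything they do.

So the jars stay. Both broths can miss waterborne *Salmonella*, possibly because it's stressed, while a direct streak of the pre-enrichment on XLT-4 still recovers it. Whenever both are negative, I must plate from the refrigerated jar before scoring. Better still, I'll streak all twelve on transfer day and avoid storage losses. I'll incubate at 37°C, look at 24 and 48 hours, and confirm up to three suspect colonies. A swab goes down as "not detected" only after that plate fails as well.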